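Dear student,

Whenever several takers depend on one limited thing, increasing one leaves less for the rest. Consider a rapid test strip that uses the same antibody to label a target and to catch it. Adding more labelled antibody can make the line fainter, probably because it fills the sites needed for capture. Supplying more of what produces the signal can cost you signal.

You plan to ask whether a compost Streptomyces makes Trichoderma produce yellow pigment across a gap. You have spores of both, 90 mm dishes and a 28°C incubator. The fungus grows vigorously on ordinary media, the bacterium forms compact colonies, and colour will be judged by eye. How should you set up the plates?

Your compact colony would supply a limited amount of inducer, much as a sample supplies limited binding sites. Extra hyphae, like extra label, promise more colour but might exhaust what it depends on, and you could wrongly decide that nothing crosses the gap. This is only a suspicion for Trichoderma. In Aspergillus nidulans, however, even minimal agar gives growth too dense to colour clearly, possibly for this reason.

A strip's label can simply be pipetted more sparingly, but a fungus multiplies, so restrict its food. Pour agar with no added carbon or nitrogen, and feed each organism from its own 15 mm plug. Check that Trichoderma alone spreads thinly without yellowing from starvation. Then try several separations, looking for colour on the side facing the bacterium before the colonies meet.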